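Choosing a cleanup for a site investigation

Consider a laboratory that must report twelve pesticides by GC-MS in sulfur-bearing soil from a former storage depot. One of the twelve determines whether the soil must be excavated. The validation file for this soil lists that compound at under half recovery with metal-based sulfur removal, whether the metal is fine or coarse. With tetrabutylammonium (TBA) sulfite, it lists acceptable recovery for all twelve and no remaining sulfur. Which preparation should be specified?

The laboratory should specify TBA sulfite.

Choosing sulfite is premature when the only argument for it is the statement in EPA Method 3660B that copper powder may affect certain pesticides. In clean solvent, coarse copper that has been acid-activated and rinsed leaves roughly 80–90% of heptachlor, malathion, ethion and diazinon after a night in the refrigerator. It also leaves fewer semivolatile compounds poorly recovered than sulfite does. An analyst with nothing but the warning to go on should therefore try granules first, checking recovery and sulfur removal in a spiked real extract.

This laboratory has more to go on. Neither cleanup spares every compound, and its validation shows that coarse metal loses more than half of the very analyte on which the excavation depends. Good recovery of other compounds cannot make up for that, and a low result could leave contaminated soil in place. The cause of the loss need not be known to make the choice.

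Since sulfite removes the sulfur and preserves all twelve targets in this soil, the work should proceed with it under the usual quality controls.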